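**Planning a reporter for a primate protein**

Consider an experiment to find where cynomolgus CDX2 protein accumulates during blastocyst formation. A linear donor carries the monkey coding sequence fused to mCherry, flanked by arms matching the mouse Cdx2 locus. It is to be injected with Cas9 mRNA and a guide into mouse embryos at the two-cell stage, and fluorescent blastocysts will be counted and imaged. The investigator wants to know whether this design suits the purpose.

The best stage for a knock-in injection depends on the species of the embryo. When cynomolgus embryos are targeted at CDX2, two-cell injection yields a much lower proportion of positives than zygote injection, and four-cell injection yields the lowest. Work in monkey embryos therefore starts with zygotes.

In this design, the monkey contributes only a stretch of donor DNA. The cells that receive the needle, repair the break and divide to form the blastocyst are mouse cells. Their cell cycle, chromatin and tolerance of injection are those of a mouse, whatever the origin of the sequence between the homology arms. In mouse embryos, two-cell injection outperforms zygote injection for reporter knock-in, so the customary timing is the right one.

The experiment should proceed as designed. The investigator collects two-cell mouse embryos, injects both blastomeres, cultures them under the laboratory's ordinary mouse conditions, and images the fusion protein in the fluorescent blastocysts.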